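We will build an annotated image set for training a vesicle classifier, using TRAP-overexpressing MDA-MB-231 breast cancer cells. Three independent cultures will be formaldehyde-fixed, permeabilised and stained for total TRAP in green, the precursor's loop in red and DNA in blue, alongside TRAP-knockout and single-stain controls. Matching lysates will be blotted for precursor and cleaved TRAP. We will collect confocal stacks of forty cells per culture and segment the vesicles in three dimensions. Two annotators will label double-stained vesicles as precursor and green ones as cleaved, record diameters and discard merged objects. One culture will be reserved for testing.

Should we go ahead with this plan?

The weak point is the step from colour to label. A loop antibody and a total antibody distinguish the two forms neatly on a blot, where the molecules have been separated. A vesicle holds many molecules, and because cleavage occurs during trafficking, it may well contain both forms. One holding mostly cleaved TRAP could still stain red and be labelled precursor, particularly if overexpression outpaces processing. Conversely, a small vesicle containing only precursor could look green because its red signal falls below detection.

I cannot tell how common either case will be, but the risk is a classifier that learns size and brightness under the name of cleavage. Two annotators could agree perfectly on those labels, and the reserved culture would share the bias. The lysate blots establish that both forms exist without showing how they are divided among vesicles.

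Other concerns are better covered. Knockout cells test specificity, single stains reveal bleed-through, and three-dimensional segmentation with merged objects discarded limits false overlap. Holding out a whole culture also keeps vesicles from the same cell out of both training and testing. None of these, however, shows what a vesicle of pure precursor looks like.

Go ahead with the imaging, but change the annotation before anyone starts. Store background-corrected red and green intensities for each vesicle, and use the labels loop-positive, loop-undetected and indeterminate, the last for objects too dim in green for a missing red signal to mean anything. Set that boundary from a small, identically stained and imaged sample treated with a cysteine protease inhibitor such as E-64d, provided its blot shows predominantly precursor. If bright green-only vesicles remain common there, the loop may be masked, and that class should not be interpreted as cleaved.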